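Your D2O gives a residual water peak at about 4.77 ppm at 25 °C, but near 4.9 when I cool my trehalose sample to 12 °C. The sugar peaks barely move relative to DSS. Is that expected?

Yes, that's expected. The residual water (HDO) peak moves downfield by about 0.011 ppm for each degree of cooling, so a 13 degree drop should take it from 4.77 to about 4.91 ppm, just as you found. Nothing is wrong with the D2O or your sample.

Water is more extensively hydrogen bonded when cold, which deshields its protons. The trehalose signals come from protons attached to carbon, which are much less sensitive to temperature. Its hydroxyls exchange with the solvent, so you don't see them separately.

For further work at 12 °C, a few adjustments will help:

1. Keep referencing to DSS at 0 ppm. Setting water to 4.77 would put every shift out by about 0.13 ppm, and automatic referencing from the lock can introduce a similar error.

2. Allow about ten minutes for the sample to equilibrate, then tune and shim again. A water peak that is still moving relative to DSS means the temperature hasn't settled.

3. Reset the water suppression frequency at each temperature. Your change is about 65 Hz at 500 MHz, enough for weak presaturation to miss the peak.

4. Watch the trehalose anomeric doublet near 5.19 ppm if you are integrating. Cooling brings water closer to it, so broad suppression can reduce its intensity. Use gentle presaturation, or none if the sample is concentrated enough.

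You can also put the effect to use: if water ever hides a signal, changing the temperature by 10 degrees will often uncover it.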